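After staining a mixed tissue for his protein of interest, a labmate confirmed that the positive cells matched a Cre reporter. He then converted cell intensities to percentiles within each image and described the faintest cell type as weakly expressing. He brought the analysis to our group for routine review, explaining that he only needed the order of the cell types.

The order itself needs checking. Matching the reporter shows that the right cells are labeled, yet a type that looks faint with one specific antibody can look bright with another. Percentiles inherit that bias, and reporter brightness reflects a separate promoter.

He should co-stain several animals' tissue with an antibody from another host, preferably targeting another epitope, and rank the same cells with each. "Weakly expressing" is justified if both place that type low, with disagreement small against the effect. Until then, he can claim only weaker labeling with his named antibody.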